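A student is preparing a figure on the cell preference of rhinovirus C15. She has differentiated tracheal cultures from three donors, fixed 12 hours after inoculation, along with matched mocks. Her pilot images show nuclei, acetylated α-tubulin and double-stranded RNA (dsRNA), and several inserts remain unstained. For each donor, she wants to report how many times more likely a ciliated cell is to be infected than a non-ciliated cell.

**1. How do such images arise, and what does that mean for her ratio?**

They capture cells after the virus has had hours to alter them. In infected ciliated cells, acetylated tubulin can disperse from the apex while the lineage factor FOXJ1 persists. Sorting by visible cilia moves those cells into the non-ciliated group. This lowers the ciliated infection rate and raises the non-ciliated rate, shrinking the ratio from both sides. She should assign identity by FOXJ1.

**2. How should she obtain the ratio?**

She should stain the remaining inserts for dsRNA, FOXJ1 and nuclei, using isotype-specific secondaries for the two mouse primaries, and apply conjugated anti-acetylated tubulin last. Tufted and untufted cells in donor-matched mocks set the FOXJ1 cutoff. She then collects full-depth stacks, with planes at most 1 µm apart, and links each dsRNA signal to its own nucleus in side views.

Infected or not, a FOXJ1-positive cell counts as ciliated, with or without a tuft. Its tubulin is logged separately as apical, dispersed or absent. A FOXJ1-negative cell counts as non-ciliated unless it has an unmistakable tuft, in which case it is ciliated and flagged. Untraceable cells are listed apart. For each donor:

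Ratio = (infected ciliated ÷ all ciliated) ÷ (infected non-ciliated ÷ all non-ciliated).

If no non-ciliated cells are infected, she reports the two rates instead. Recalculating from tufts alone shows how much the criterion matters.

**3. What must she verify before trusting it?**

Support for this approach is limited, and findings differ between laboratories. Because FOXJ1 also labels immature cells, she should compare the share of FOXJ1-positive cells lacking tufts among infected cells, uninfected neighbors and mocks. An excess in infected cells, especially with dispersed tubulin, points to damage. Many flagged infected cells would cast doubt on FOXJ1 itself. Her ratio also describes only cells that stayed attached.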